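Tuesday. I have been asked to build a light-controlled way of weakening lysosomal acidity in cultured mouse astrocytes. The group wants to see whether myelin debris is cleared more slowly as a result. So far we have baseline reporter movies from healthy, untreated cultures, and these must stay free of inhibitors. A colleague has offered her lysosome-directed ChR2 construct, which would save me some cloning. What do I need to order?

A lysosome with working V-ATPase can gain acid even as a proton channel opens. ChR2 does this in HEK293T cells, raising pH only under pump blockade, so the borrowed construct could push my astrocytes the wrong way.

I will order lysosomal NpHR3.0, the chloride pump, plus lysosomal pHluorin. I will apply 594 nm light, take faint 488 nm images and look for fluorescence rising above baseline over a few minutes. I cannot assume astrocytes behave like that one line, so I need to see this rise, absent in lit reporter-only cells, before adding myelin.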